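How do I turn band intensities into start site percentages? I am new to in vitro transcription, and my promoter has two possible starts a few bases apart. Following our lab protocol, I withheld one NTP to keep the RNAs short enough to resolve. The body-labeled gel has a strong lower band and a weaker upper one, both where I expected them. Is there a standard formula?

There is, but first establish where the upper band's RNA begins. Withholding an NTP does not stop every polymerase, and those that escape halt where it is next needed. Write down stop position minus start position for both starts and the first few stops. If all the lengths differ and resolve, assign by size. If two match, any amount of your upper band could be extended downstream RNA.

In that case, repeat the reaction with the downstream initiating nucleotide γ-32P-labeled, so that only 5′ ends are marked. Use no phosphatase, and include a dead-enzyme control. Call the upper-to-lower signal ratio r. There is no dependable general leak rate, so measure it under your exact conditions.

On your original gel, let S be lower-band signal per labeled phosphate. Calculate D = S(1 + r) and U = (upper signal − rSn)/m, where the read-through RNA has n labeled phosphates and the upstream RNA has m. The upstream percentage is 100U/(U + D), if turnover is comparable and little RNA travels further.

Should both starts use the same nucleotide, map longer transcripts by primer extension. Lacking any 5′-end evidence, quote zero to the apparent percentage.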